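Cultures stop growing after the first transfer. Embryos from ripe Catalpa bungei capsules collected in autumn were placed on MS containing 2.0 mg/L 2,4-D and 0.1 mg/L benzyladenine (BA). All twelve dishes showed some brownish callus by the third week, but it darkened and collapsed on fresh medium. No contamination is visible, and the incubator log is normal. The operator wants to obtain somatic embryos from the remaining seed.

The likely cause is the induction medium. In mature embryos of this species, 2,4-D with little cytokinin tends to produce brown tissue that turns necrotic, so a good callus count can hide a failed start.

Restart on MS with 1.5 mg/L BA and 0.2 mg/L naphthaleneacetic acid (NAA), in the dark at 25°C. Separate the seedling parts as they emerge. Around half the explants should have green callus by day 20. Going up to 2.0 mg/L BA mainly adds browning.

Save the green, compact pieces even though they do not yet look embryogenic. Grow them under 16-hour days on DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA. Then shift yellow-green growth to ordinary or 1.5-strength MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. Expect a minority to become embryogenic, and only after leaving DKW.

This remedy is not established for every seed source. Check yours at 1.0, 1.5 and 2.0 mg/L BA during induction, counting each callus colour separately and confirming embryo formation.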